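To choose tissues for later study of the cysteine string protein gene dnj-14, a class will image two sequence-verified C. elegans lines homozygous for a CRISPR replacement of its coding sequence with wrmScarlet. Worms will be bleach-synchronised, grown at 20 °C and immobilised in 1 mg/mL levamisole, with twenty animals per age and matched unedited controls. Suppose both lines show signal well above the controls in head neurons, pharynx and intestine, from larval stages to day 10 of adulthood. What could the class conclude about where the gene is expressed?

Replacing the coding sequence puts wrmScarlet under the control of the native dnj-14 promoter in its normal chromosomal position. Fluorescence therefore reports where the locus is active, which is the information needed for choosing tissues.

The main complication is that homozygous animals lack DNJ-14. Loss of this co-chaperone can impair neurons with age and might alter activity at its own locus, and the replacement could also remove regulatory elements within the gene. To mislead the class, however, these changes would have to create expression in an entire tissue that normally has none. Changes in brightness are much more plausible, and the presence of the same pattern in larvae argues against its being a product of age-related degeneration. Expression beyond neurons is also reasonable for a protein involved in secretion and protein quality control.

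Intestinal autofluorescence rises with age and could imitate a reporter, but the signal is well above that of matched unedited animals. The mutants would need a large excess of red autofluorescence from larval life onwards to account for it, which is unlikely. Persistence of wrmScarlet matters more for timing: a stable fluorescent protein can outlast transcription, so some day 10 signal may have been made earlier. That would still identify tissues in which the gene had been expressed.

The class can reasonably conclude that dnj-14 is expressed in head neurons, pharynx and intestine, with the reporter detectable from larval stages to day 10 of adulthood, and that all three are sound choices for later study. The result should be described as a transcriptional reporter pattern in a dnj-14 null background. It does not establish the abundance or subcellular position of DNJ-14 protein, or exclude weaker expression elsewhere.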